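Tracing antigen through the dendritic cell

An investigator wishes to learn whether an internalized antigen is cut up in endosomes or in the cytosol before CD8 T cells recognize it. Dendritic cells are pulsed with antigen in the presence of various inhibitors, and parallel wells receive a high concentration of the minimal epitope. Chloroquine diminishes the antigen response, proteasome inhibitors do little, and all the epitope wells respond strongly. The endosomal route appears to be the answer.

The high concentration of control peptide is the detail that catches an experienced eye. So much peptide can probably drive a full response even from cells that have lost part of their surface MHC-I, whereas scarce processed peptide leaves no such margin. Chloroquine can cause this kind of loss. A three-hour exposure at 25 µM can lower HLA-A2 on human monocyte-derived dendritic cells while the control remains normal.

The essential measurement is therefore a direct stain for the restricting allele after each inhibitor, with dose, exposure and activation state matched to the assay. For each donor, calculate:

Relative MHC-I = (fluorescence with drug − background) / (fluorescence with vehicle − background)

As a supplement, compare drug and vehicle at a peptide dilution that gives the same response as the antigen. When both measures are preserved, MHC-I loss is an unlikely explanation. When MHC-I is reduced or unknown, describe the response as drug-sensitive and state that processing and MHC-I availability cannot be distinguished. This holds however many donors agree, and it applies equally to bafilomycin.

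Routes are assigned from drugs that spare both MHC-I and viability. Suitable starting doses are 10 µM MG132, 0.25 µM epoxomicin and 5 µM cathepsin S inhibitor, each present for a 30-minute pretreatment and a three-hour pulse. Inhibition by both proteasome drugs favors cytosolic processing, which TAP blockade or a cytosolic export assay should confirm.

A negative result in resting cells does not settle the route in activated ones, because TLR4 stimulation can make the same antigen's presentation proteasome-dependent. Perform and interpret the panel both with and without 100 ng/ml LPS delivered together with antigen. Overnight pretreatment is unsuitable because it can deplete the uptake receptor. After washout, a 45-minute CD107a/b assay limits recovery from reversible drugs, while overnight interferon-γ can detect enhancement missed early on.

Both the MHC-I loss and the route change rest on narrow evidence, and the loss has not been shown to cause the weaker response. Each should be tested in the system at hand.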